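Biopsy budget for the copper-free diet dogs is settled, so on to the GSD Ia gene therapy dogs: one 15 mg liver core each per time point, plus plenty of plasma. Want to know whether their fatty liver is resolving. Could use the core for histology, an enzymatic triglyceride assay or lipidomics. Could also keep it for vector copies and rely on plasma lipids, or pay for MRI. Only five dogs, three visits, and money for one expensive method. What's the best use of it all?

I'd spend the money on MRI, using a multi-echo proton density fat fraction sequence at all three visits. With five dogs, each must be its own control, and MRI gives repeatable, whole-liver measurements despite patchy correction. It also provides liver volume and may reveal adenomas. Scan just before biopsy under the same anesthetic, with minimal fasting, a dextrose infusion, and glucose and lactate monitoring.

Fix about 5 mg of each core for H&E and PAS with and without diastase, since glycogen and fat both make hepatocytes look vacuolated. Snap-freeze the rest as two pieces, about 3 mg for vector copies and 7 mg for G6Pase activity. Divide it before freezing, and rehearse the assays on spare dog liver first.

Run plasma triglycerides and cholesterol at a fixed interval after feeding, but treat them as supporting evidence because they can improve while the liver stays fatty. Keep the diet consistent and plot each dog separately.

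If fat fraction imaging is unavailable or longer anesthesia is unsafe, use the 7 mg piece for enzymatic triglycerides with a free glycerol blank. That is cheap and quantitative, though vulnerable to sampling error. Report it per milligram of protein as well as wet weight, which shifts with glycogen. Lipidomics only earns its cost if you need to know which lipids remain.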